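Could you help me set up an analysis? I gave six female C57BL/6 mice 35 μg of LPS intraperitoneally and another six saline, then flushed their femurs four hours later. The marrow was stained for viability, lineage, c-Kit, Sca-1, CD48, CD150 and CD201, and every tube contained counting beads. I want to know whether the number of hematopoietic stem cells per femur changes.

Count live, single Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells identically in both groups, and scale to the femur with your beads. Report CD201 percentage and intensity separately within that gate.

Do not require CD201 or swap it for Sca-1. Stem cells markedly downregulate it within four hours of LPS, while conventional counts appear stable. If the positive fraction halves, you would report a 50% loss with no cells missing.

Evidence for that stability is limited, so overlay Sca-1 and c-Kit between groups to check for shifts.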